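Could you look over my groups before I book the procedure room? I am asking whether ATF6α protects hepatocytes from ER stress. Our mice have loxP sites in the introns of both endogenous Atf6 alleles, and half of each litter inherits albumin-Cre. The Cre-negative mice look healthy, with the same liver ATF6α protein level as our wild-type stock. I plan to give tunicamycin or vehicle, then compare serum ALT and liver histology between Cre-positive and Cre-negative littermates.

Data like yours arise when Cre removes a gene from one tissue and stress exposes what that gene was doing. The difference between groups reflects the gene's contribution, provided that the Cre-negative animals have normal pathway function.

That condition can fail when the controls are homozygous mutants kept healthy by a wild-type transgene, especially if mutant protein remains to compete with it. Such animals can have plenty of mRNA yet too little working protein for an acute challenge, so they need comparison with littermates carrying an endogenous wild-type allele.

Your loxP sites are in the endogenous gene. Without Cre, both copies make normal protein from their own promoter, and nothing is being rescued. Your Cre-negative littermates are the right controls.

Go ahead with both genotypes, each randomized to drug or vehicle and matched for age and sex. Confirm deletion in liver, monitor the animals against humane endpoints, and collect before the knockouts become ill. Score the sections blind, and test the interaction between genotype and treatment.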